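Skin scrapings from scabies patients often hold pieces of mite or eggshell without any intact mite or egg. In blade scrapings from humans, this describes about a third of the slides that show any scabies material. A checklist accepting only intact mites, intact eggs and fecal pellets scores a fragment-only slide as negative, however thoroughly it is scanned. In that setting it loses at most a third of positives, since slides that also hold pellets still count. Be alert whenever a diagnosis or count depends on finding whole organisms in scraped material and the form has no place for pieces.

The likely explanation is that blades cut mites and hatching leaves shells, which readers then overlook or take for debris. The loss in practice could be smaller if readers already count recognisable pieces as mites or eggs.

1. Define fragments before reading, and accept them as positive. The scheme in step 2 is workable, though not known to find more true cases than routine reading.

2. Record five categories separately:
   - Mites show the mouthparts and most of the body in one field.
   - Eggs have complete shells.
   - Mite fragments are pieces with mouthparts, legs, or body pieces, sometimes just a long bristle or a few spines.
   - Eggshell fragments are joined shell halves, single halves, slivers or irregular scraps.
   - Fecal pellets count only in piles.

3. Get a second reading of slivers and scraps, which resemble artefacts. Most fragment positives rest on mite parts or larger shell pieces, so doubt about scraps is no reason to drop all fragments.

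4. Report positivity with and without fragments. List treated patients separately, since fragments alone do not establish live infestation. Treat old counts that excluded fragments as lower bounds on slides with mite material, rather than applying a correction factor.

5. Measure your own loss by collecting consecutive slides until you have about 30 to 50 routine positives. Have a second reader, blind to the results and using these definitions, list every feature on every slide, including the negatives. Count the routine negatives holding fragments that two readers agree on.

The share is known for one hospital setting and could differ with other laboratories, sampling methods, hosts or mites, so run the check there before trusting negatives. If your routine negatives hold agreed fragments, add the fragment categories and report both rates. If they hold none, keep your current reading.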